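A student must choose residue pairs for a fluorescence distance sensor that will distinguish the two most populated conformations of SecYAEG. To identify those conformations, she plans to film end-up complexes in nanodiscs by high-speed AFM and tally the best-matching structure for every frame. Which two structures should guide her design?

**Why is her tally unsafe?**
The complex moves between scan lines, mixing poses. In simulations of this complex, static matching consequently loses over half its exact-state accuracy, so she risks designing around the wrong structures.

**What should replace it?**
She should train a joint classifier and denoiser on line-jittered simulations spanning her frames' distortion. On matching simulated data, this largely prevents mislabeling.

**How does she then choose?**
She classifies the frames, fits only orientation to the denoised images, and designs the sensor around the cluster centers of the network's two commonest states.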